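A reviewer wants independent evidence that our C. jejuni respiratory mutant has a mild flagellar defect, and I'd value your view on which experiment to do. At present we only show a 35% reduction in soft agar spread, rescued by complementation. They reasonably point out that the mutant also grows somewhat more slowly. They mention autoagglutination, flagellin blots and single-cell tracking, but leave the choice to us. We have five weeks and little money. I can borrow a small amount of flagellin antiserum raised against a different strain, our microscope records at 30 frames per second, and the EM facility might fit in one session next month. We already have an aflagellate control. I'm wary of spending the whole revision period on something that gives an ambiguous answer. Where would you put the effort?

I'd put the effort into single-cell tracking, and book the EM session now as support. Tracking directly answers the growth objection, costs almost nothing, and 30 frames per second is adequate for speed and motile fraction. Its limitation is that a respiratory mutant could swim slowly because of reduced proton motive force, with perfectly normal flagella.

Compare wild type, mutant and complement at the same growth phase, using the aflagellate strain to define drift and Brownian motion. Dilute into warm medium to an OD600 of about 0.05, and film with a 20x objective in phase contrast or dark field. Keep temperature, chamber depth and time since sampling constant, ideally filming within a few minutes, because oxygen exposure may affect the mutant disproportionately. Record several ten-second clips, aiming for at least 100 tracks per strain on each of three or four days. TrackMate in Fiji will handle these. Report motile fraction and the speed of swimming cells separately, with statistics on the independent cultures.

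Use week one for a pilot and weeks two and three for data. For EM, negatively stain gently handled cells and score 50 to 100 per strain, blinded, for flagellar number and length. Ask whether you can prepare grids beforehand, so that one session covers several cultures.

Autoagglutination is indirect and can miss mild defects in PBS or plain broth. Mueller-Hinton broth with 0.002% Tween-20 may expose them, so it's worth a cheap side pilot with all four strains at OD600 1.0, alongside those two media. Read at 24 hours, since the mutant can catch up later. This may not work for your mutant, and normal settling wouldn't rule out a defect. The blot is a poor bet, since the antiserum may react weakly with your strain and total flagellin says little about assembly. If EM falls through, a Coomassie gel of sheared flagella from equal cell numbers is a cheap, rough substitute.

Fewer or shorter filaments would support a flagellar defect. Slower swimming with normal filaments would justify "impaired motility, possibly from reduced energy supply", and I'd use that wording. If both are normal, growth or taxis probably explains the halo, and you should drop the flagellar claim. Any of these gives the reviewer a clear answer.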